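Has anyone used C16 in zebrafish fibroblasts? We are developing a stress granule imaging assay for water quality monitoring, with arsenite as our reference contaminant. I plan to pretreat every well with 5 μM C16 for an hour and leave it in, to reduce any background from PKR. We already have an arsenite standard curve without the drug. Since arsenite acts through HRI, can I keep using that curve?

Check it first, because C16 could make contaminated water look clean. That pretreatment can remove most arsenite granules while leaving eIF2α phosphorylation undiminished, so an intact HRI pathway is no guarantee. Much as actinomycin D does, C16 shifts nuclear RNA-binding proteins, including HuR and TIA-1, to the cytoplasm, where they may keep released mRNA soluble. The evidence is correlative and limited to a rat kidney line, so test your fish cells directly.

Set up vehicle, C16, arsenite, and C16 plus arsenite wells. With an antibody validated for zebrafish HuR, obtain the ratio of mean nuclear to mean cytoplasmic fluorescence for each cell. A decrease from the matching vehicle condition means HuR has moved. Quantify granules through endogenous YB-1 as total granule area × (mean granule intensity − nearby cytoplasmic intensity), and measure phospho-eIF2α alongside.

If granules and the ratio both fall, omit C16 or deplete PKR genetically. A lower dose might work, but you would need to verify that it inhibits PKR without moving HuR. Rebuild the curve under your final conditions.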